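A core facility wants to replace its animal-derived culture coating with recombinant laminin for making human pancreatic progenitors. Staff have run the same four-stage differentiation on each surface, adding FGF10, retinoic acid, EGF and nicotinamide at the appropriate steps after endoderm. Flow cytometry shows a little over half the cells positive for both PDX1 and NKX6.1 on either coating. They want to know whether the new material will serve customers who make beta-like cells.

Measure CDX2 inside the PDX1+/NKX6.1+ population on each coating, and accept the replacement only after endocrine induction. This follows from how the counts arise.

A cell enters the double-positive gate by expressing two proteins, whatever else it expresses. When BMP signaling goes uninhibited, as here, it can also express intestinal genes. The count D therefore has two components:

D = T + N,

where T is the number also positive for CDX2 and N is the number lacking it. Equal values of D can conceal very different mixtures, and cultures rich in T may make almost no C-peptide. Counting premature endocrine cells cannot resolve the mixture.

Total CDX2 is another sum, T + O, where O counts CDX2+ cells outside the gate. Productive cultures can have plenty of these, mostly NKX6.1-negative. The informative quantity is thus

f = T / D.

To obtain it, stain all three markers together when stage 4 ends, with definitive endoderm as the negative control. Plot CDX2 against NKX6.1, count T and D, and prefer abundant progenitors with small f. There is no validated threshold, so calibrate f against final yield for each line.

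If f is large, try 50 ng/mL Noggin from stage 2 through stage 4. Require that CDX2 falls while the double-positive population holds. Shorter courses may miss one requirement, and stage 2 exposure can cost some lines progenitors.

Nothing in this arithmetic says that the N cells are competent. Indeed, 100 nM LDN193189 confined to stage 2 can give a profile like Noggin's without improving endocrine differentiation. Put every candidate and the original process through one identical induction, read NEUROD1 and NKX2.2 at about three days, and decide on C-peptide+/NKX6.1+ yield.

The supporting evidence is narrow, and CDX2 is not a proven cause of failure, so that parallel run is also your check that f is informative on laminin.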